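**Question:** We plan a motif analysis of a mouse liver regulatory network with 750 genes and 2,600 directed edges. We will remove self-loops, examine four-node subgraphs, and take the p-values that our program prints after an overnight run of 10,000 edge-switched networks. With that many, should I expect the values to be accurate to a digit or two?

**Best answer:** Your precision would be judged entirely from within one run. Whenever samples carry a common imprint, collecting more can make an estimate steady without making it right. People who score antibody binding on computer models find that averaging many structures does not remove the dependence on which program built them, possibly because one program's structures are too alike.

In your analysis the imprint comes from the route that the switching takes. Every network is obtained by rewiring the last, and thousands in succession may be close relatives. Their mean can be high or low, and their spread tends to be too small, so ordinary subgraphs can be promoted to motifs.

Do not count on even the exponent. At this sample size, one run can be marginal and another astronomically significant. Use at least four seeds, retain the individual counts, and compare distributions between runs. If they differ, allow more switches before and between samples, and make no significance claim until they agree. Take p from the fraction of networks reaching your value, as (b + 1)/(N + 1), and give its range across runs.

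Find out what is being tested, too. Often it is concentration, a subgraph's count over that of all connected subgraphs of its size. Rewiring moves the denominator, so count and concentration can give contrary answers. Pick one before starting and show both.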